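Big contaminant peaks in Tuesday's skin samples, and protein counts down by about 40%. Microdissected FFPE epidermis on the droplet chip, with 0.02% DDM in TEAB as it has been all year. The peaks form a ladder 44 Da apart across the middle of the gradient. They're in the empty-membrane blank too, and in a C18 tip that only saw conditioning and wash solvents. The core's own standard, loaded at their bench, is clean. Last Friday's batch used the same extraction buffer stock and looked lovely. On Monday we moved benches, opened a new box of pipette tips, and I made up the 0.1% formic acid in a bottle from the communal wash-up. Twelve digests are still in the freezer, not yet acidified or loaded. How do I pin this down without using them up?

My best bet is detergent from the communal bottle, now in your 0.1% formic acid. A 44 Da ladder means PEG or a PEG-based surfactant, which suppresses peptide ionisation. The solvent-only C18 tip places the source in your solvents or loading consumables, so you can find it without touching a digest.

The new pipette tips come second. Less likely are the other conditioning solvents or the C18 tips themselves, if either was contaminated during the move.

Ask the core to load four blanks at their bench: one entirely with their materials, then three substituting only your formic acid, your new pipette tips or your C18 tips. Add one for each other conditioning or wash solvent if there is time. Run their control first and your formic acid last, since PEG can carry over, and compare extracted traces for a few of Tuesday's strongest ladder ions.

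If the formic acid is responsible, discard it and everything made from it. Remake it with LC-MS grade water and acid in a new or dedicated glass bottle that never goes through the wash-up. If it is the pipette tips, return to the previous type or lot. If every blank is clean, repeat the control at your new bench to check the pipettes and surroundings.

Before thawing the twelve, take a blank and a low-input standard digest through your corrected acidification and loading steps. Once the ladder is gone and the counts are normal, run one real sample, then the rest. If the source stays elusive, acidify and load at the core with their materials.

The frozen digests are probably fine, as they haven't met the acid. If you prepared them with the new tips and those prove guilty, test the least precious first. Extra C18 washing won't remove PEG well, so any rescue would need SCX or peptide SP3 cleanup, tried on spare material because losses can be substantial.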